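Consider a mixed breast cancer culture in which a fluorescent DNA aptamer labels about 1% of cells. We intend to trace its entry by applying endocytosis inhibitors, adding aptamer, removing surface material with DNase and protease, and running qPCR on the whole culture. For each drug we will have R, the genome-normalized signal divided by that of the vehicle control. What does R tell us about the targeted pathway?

Confirm that leakage is small compared with normal uptake before reading R as surviving pathway activity.

Let a fraction f of cells each retain a copies, and let the drug leave a proportion s of that uptake. Suppose that it also causes a fraction q of the others to retain b copies each. Summing and dividing by the control gives

R = [fas + (1 − f)qb]/(fa) = s + (1 − f)qb/(fa).

Thus R approximates s only when the last term is small. With f = 0.01, q = 0.05 and b = a, complete inhibition gives R ≈ 5.

With longer DNA, some tumor cells show 5- to 30-fold increases despite stripping, under drugs that vary by cell type. That warrants checking the aptamer.

Supply an impermeant dye with it, and compare drug and vehicle by cytometry. If dye-positive cells are a major aptamer reservoir, first try gentler doses, alternative drugs or sorting intact cells. Otherwise proceed, unless labeling or R rose, in which case strip and image dye-negative cells to locate the aptamer. Treat a large, unexplained R as leaving s undetermined and the pathway untested.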